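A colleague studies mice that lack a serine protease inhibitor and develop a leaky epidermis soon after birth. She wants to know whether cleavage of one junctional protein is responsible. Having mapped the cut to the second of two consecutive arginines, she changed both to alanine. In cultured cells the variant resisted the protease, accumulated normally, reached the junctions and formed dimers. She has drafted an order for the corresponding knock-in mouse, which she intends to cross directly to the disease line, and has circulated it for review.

Removing both arginines is the customary way to stop a protease from shifting next door, but it can disable the protein while adding little protection. The mice could then leak because of the allele, making a failed rescue unreadable. Her cell results cannot exclude this, because a variant can pass all those checks and still behave like a null in an animal.

She should change only the mapped P1 arginine, the one preceding the cut, to glutamine. The neighbor should stay unless skin from inhibitor-deficient knock-ins still shows substantial cleavage.

Before testing rescue, she should compare otherwise normal homozygotes with wild-type, substrate-null and protease-null mice for survival, histology and water loss through the skin. Resemblance to the substrate null disqualifies the allele. Resemblance to the protease null suggests that some cleavage is normally needed, and rescue must then be scored before those defects emerge.

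This preference rests on one protein, with residue identity and number of changes unseparated, so those comparisons are her real test. The order should be revised.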